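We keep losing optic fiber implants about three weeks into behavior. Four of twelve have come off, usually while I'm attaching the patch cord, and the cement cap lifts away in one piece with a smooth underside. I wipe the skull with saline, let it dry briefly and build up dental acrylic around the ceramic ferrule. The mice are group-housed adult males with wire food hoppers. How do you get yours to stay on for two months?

That smooth underside suggests the cement never bonded to the skull. Plain dental acrylic grips bone poorly, especially over moisture or periosteum, so the best fix is a base layer of adhesive cement such as C&B Metabond.

Scrape away all periosteum, clean briefly with 3% hydrogen peroxide, rinse and stop any bleeding. Crosshatch the bone with a scalpel and dry it until it looks matte. Apply the kit's etchant as directed, rinse and dry again, then cover a wide area of skull and the ferrule base with adhesive. Build acrylic over that, keeping it off skin and muscle. If you can't get adhesive cement, or caps still loosen, add two small anchor screws in separate skull plates.

Attaching the cord is probably what finishes off the weak bond. Hold the cap itself so the skull takes no load, and slide the sleeve on straight. Clean or replace tight sleeves, and habituate the mice to handling beforehand.

Snagging and fighting may contribute too, particularly if you find caps loose in the cage. Keep the implant low, replace wire hoppers with floor feeding, and separate males only if they fight.

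Check the remaining eight for rocking before each session. Discharge or soft bone suggests infection, and any mouse with those signs or a lost cap needs prompt veterinary attention.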